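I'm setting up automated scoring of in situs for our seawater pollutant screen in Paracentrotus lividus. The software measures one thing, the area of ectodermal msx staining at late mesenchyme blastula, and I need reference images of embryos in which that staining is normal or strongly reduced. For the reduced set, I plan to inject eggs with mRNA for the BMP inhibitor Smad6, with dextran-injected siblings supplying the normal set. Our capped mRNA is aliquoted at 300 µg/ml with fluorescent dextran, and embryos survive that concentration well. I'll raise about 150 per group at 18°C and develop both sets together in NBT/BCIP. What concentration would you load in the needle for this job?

The aliquots are at 300 µg/ml, the embryos tolerate that, and the software only needs examples of normal and much smaller stained areas. Ectodermal msx depends on BMP signalling on the dorsal side, and Smad6 acts inside the receiving cells, so loading the stock undiluted is the natural choice.

If I came back to a useless reduced set after clean injections, what would explain it? Most likely Smad6 would have inhibited the pathway only partly. Survival says nothing about potency, and weak inhibition could leave a paler domain of nearly the same size, which software measuring area might score as normal.

That would matter greatly if every embryo had to respond. Here, though, I can choose reference images from about 150, and even a quarter responding strongly should leave a few dozen before handling losses. Message injected into the egg has hours to be translated before BMP signalling builds, and weakening a graded signal should pull in the edges of its target domain. Variation in injected volume should also give some embryos a larger dose. I don't see enough reason to prepare stronger RNA and risk sick embryos whose staining shrinks for other reasons.

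Developmental delay could mimic a reduction, but ingressed primary mesenchyme cells make the stage visible in the images. Dextran alone doesn't control for RNA load, although that matters little when I am making no claim about mechanism. Developing both sets together removes most of the worry about unequal colour reactions. Orientation concerns me more, because a normal dorsal patch can look small when viewed from the wrong side.

I would load the existing 300 µg/ml stock undiluted. I would fix only healthy, evenly fluorescent embryos at the correct stage, and select the strongly reduced examples against controls photographed in the same orientation. I am fairly confident this will supply enough reference images, though I don't expect every injected embryo to qualify.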